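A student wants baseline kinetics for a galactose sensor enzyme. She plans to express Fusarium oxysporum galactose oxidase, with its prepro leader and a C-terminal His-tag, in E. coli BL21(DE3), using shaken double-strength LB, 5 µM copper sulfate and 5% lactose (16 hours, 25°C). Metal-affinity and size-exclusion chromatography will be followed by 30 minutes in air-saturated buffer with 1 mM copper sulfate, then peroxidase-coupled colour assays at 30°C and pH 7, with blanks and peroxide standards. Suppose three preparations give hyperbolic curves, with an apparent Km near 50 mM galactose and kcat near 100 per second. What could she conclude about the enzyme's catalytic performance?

Her kcat will be a peroxide production rate divided by an amount of protein, so it helps to follow both. In the culture, rich medium binds much of the 5 µM copper and E. coli keeps cytoplasmic copper scarce, so much of the enzyme probably starts out without its metal. Insoluble protein stays in the pellet and aggregates are removed by size exclusion, but folded, immature enzyme carries the same tag and travels with the active form.

That would badly depress kcat if she assayed straight off the column. However, copper and oxygen are what the precursor needs to remove its pro-sequence and form its Cys–Tyr cofactor, and her aerated 1 mM copper incubation supplies both. Maturation may not be complete, and a half-active preparation would halve kcat while leaving Km alone. A tenfold error would need 90% to remain inactive despite that treatment, which seems unlikely. Her purity gel offers a useful check, because the cross-linked form migrates faster. Mature enzyme can also rest in an inactive, one-electron-reduced state, but the peroxidase in her assay helps reactivate it.

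In the cuvette, each turnover consumes oxygen and releases one peroxide. Air supplies only about 0.24 mM oxygen, which does not saturate this enzyme, so both constants are specific to that condition. The peroxide could then be lost to catalase or carried-over copper before making colour. Two columns and the large dilution into the assay should make those losses small, and standards in the same mixture account for colour yield.

She can conclude that her copper-treated enzyme is reproducibly active, with an apparent Km near 50 mM, an apparent kcat near 100 per second and an efficiency of about 2,000 per molar per second, in air at pH 7 and 30°C. That is a sound sensor baseline, implying a nearly linear response up to roughly 5 mM galactose. She should state that kcat is per total enzyme, so it is a lower bound on turnover per active site.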